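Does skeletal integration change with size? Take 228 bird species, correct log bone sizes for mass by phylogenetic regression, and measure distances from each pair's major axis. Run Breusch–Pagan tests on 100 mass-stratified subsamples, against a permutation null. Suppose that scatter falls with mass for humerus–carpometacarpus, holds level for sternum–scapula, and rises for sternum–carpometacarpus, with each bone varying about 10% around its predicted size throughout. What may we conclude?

If this analysis misled you despite a sound permutation test, the first place to look would be the step from scatter to integration. Distance from a major axis depends on both the correlation and the bones' individual variability. For equally variable bones, its variance is the single-bone variance multiplied by one minus the correlation. Heavier birds could therefore show more scatter simply by being more variable. Here, though, each bone stays near 10% throughout, and a general change in variance would not give you falling, level and rising trends together. At that spread, scatter of roughly 3% corresponds to a correlation of 0.9, and 7% to 0.5, so appreciable changes in scatter reflect changes in correlation.

Measurement error is also invisible to the permutation. Small bones may be measured less precisely, but an error of roughly 1% adds little to scatter of several percent. Error in body mass shifts both residuals together, mostly along the major axis. Neither readily explains why the same carpometacarpus tracks the humerus more closely and the sternum less closely as mass rises.

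Ancestry deserves a thought because phylogenetic regression leaves related species with related residuals, and the 100 subsamples reuse the same birds. One distinctive clade would have to dominate an end of the mass range to create the pattern. Nothing you describe indicates that, and dropping major clades in turn would show how general the result is.

Assuming the two trends exceed your permutation null, you may conclude that integration changes with size in a pair-specific way. In heavier birds, humerus and carpometacarpus sizes are more tightly coupled, sternum and carpometacarpus are less tightly coupled, and sternum–scapula coupling shows no detectable change. That fits a wing that becomes more integrated internally and more independent of the trunk, although these comparisons do not identify a mechanical or developmental cause.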